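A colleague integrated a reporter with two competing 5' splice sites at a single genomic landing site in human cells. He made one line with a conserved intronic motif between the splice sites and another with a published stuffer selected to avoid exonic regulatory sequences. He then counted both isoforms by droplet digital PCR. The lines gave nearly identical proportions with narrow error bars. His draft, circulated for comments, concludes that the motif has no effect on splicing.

The data support only the statement that the motif is indistinguishable from this stuffer. Counting molecules precisely cannot show that either insert is inert. Avoiding exonic motifs leaves room for a short intronic element, and these tend to suppress the intron-proximal site in this position. He may have compared two suppressors.

Before concluding anything, he should search the stuffer and its junctions for conserved intronic motifs, checking all members of each family. Above all, he needs six to nine unrelated controls of the same length, screened for both intronic and exonic motifs, integrated at the same site and measured in triplicate. A single replacement would be insufficient, because active sequences can pass the screen.

For each line, he should calculate distal copies / (distal + proximal copies). A control that contains a motif and shifts as predicted should be openly reclassified, while unexplained outliers stay on the plot. He can then test his motif against the remaining controls' mean, and again against the most suppressive one. Meanwhile, the draft should call its activity unresolved.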